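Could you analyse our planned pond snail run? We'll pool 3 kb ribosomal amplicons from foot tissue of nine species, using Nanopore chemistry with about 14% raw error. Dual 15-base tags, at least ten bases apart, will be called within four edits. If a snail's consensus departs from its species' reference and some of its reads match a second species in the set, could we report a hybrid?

You would be inferring mixed origin from data separated by approximate matches to noisy labels. Such sorting can itself create mixtures, because even distant labels get confused when badly damaged or mislocated.

The supposed second parent is in your pool, so misfiled reads could make a pure snail look hybrid. In plants tagged this way, four edits mixes taxa and, probably as a result, lifts consensus error from about 0.2% to 2%. Snails need their own check.

Leave several tag pairs unused, and I'll compare thresholds. Misassignment should fade from those pairs and your candidate together as matching tightens. For the real analysis, require both tags at two edits, and sequence enough for 100 or more filtered reads each, never under 30. I'll subsample independently sequenced snails to check that this suffices. Follow up only candidates that persist under those conditions.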